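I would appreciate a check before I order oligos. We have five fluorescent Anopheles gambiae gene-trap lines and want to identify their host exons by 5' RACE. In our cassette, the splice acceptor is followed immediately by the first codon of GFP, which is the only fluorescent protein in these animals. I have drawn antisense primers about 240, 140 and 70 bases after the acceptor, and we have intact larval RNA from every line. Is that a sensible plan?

Yes, order them. Priming just after the designed acceptor becomes risky when an IRES or long linker separates it from the reporter. A cryptic acceptor in that interval can remove the primer sites while preserving fluorescence. Your acceptor directly adjoins GFP, so there is no such interval. All three primers already lie in coding sequence that a transcript needs to make the fluorescent protein.

Proceed with ordinary RACE. Reverse transcribe with the primer at 240 and add the tail or adapter as your kit directs. Run the outer PCR with the primer at 140, then the nested PCR with the one at 70, each paired with the appropriate kit primer. Include nontransgenic RNA and a reaction without reverse transcriptase as controls.

Sequence the products, remove the adapter and GFP bases, and map the rest to the mosquito genome. The host sequence should end at a splice donor, possibly in an untranslated exon missing from the annotation. Finish with genomic flanking PCR to confirm that each insertion lies downstream of that exon and faces the same way.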